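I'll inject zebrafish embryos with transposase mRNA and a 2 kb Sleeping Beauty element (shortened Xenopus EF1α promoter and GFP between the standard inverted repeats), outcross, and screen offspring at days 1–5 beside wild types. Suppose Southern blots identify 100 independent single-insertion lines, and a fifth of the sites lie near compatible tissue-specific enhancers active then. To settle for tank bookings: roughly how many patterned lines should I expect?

The shortened EF1α promoter supplies a transcription start site with modest activity of its own. When the element lands within reach of a compatible enhancer, GFP rises in the tissues where that enhancer works. Outcrossed offspring carry the insertion in every cell, so a real pattern recurs among carrier siblings, and the wild types show what is merely yolk or pigment cell autofluorescence.

Could the inverted repeats shield the promoter from its neighbours? To cut the yield substantially, they would have to act as strong insulators at most sites. Sleeping Beauty repeats are only about 230 bp each and serve as transposase binding sites. Cargo between them remains subject to position effects, which is why insulators are added when uniform expression is wanted. The 2 kb element also adds little distance, given that enhancers commonly act over tens of kilobases. There is no reason to discount the estimate for the repeats.

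The stated fifth already counts only enhancers that are compatible with the promoter and active during days 1–5. Each line has one independent insertion, so each is one chance at a pattern, giving 100 × 0.2 = 20. If the fifth is an underlying probability, the sampling standard deviation is 4 lines, and most screens of this size would yield roughly 12–28.

Expect about 20 patterned lines, and book tanks for around 25 to leave some room.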